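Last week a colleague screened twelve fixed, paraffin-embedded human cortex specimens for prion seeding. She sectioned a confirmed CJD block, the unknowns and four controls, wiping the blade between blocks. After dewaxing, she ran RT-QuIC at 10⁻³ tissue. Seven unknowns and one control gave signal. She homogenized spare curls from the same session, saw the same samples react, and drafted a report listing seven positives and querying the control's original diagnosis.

The report should wait, because both runs used curls from a blade that had already cut CJD tissue. Wiping does not reliably remove prions. Chance reactions often disappear on a second run, but transferred seeds can produce just this agreement.

She should return to the blocks, shave off each face with an unused blade, and fit another before collecting tissue. If the control then goes quiet, carry-over becomes the likely explanation.

Her loading also needs checking. At 10⁻³, dewaxed negatives give spurious signal in some laboratories, and four controls are too few to show how often. Once cutting is clean, she needs a dilution series on several dozen matched negatives and on positives of varying strength. All twelve unknowns should be judged at the one dilution with the widest separation, with 10⁻⁴ tissue (one part 10% homogenate in 1,000) as the starting choice.

Positivity then requires at least two of four wells rising and averaged maxima above the negative mean plus five standard deviations. Signal confined to stronger loadings needs confirmation by another method.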